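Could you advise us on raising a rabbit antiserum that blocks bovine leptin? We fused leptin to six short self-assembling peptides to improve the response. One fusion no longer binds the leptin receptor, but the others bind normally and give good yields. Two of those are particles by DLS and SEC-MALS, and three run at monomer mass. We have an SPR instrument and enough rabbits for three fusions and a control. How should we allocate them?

Most people would take the two particles and try to repair the rest. That could waste your best immunogen, because a fusion that reads as monomer by both methods can still elicit much stronger blocking antibodies than unfused protein.

Discard only the construct that lost binding, and reserve at least one group for an apparent monomer.

To help choose it, put receptor on your chip. Flow each fusion and plain leptin at 200 nM for two minutes, then buffer for fifteen. Plot the natural log of the fraction of response remaining against time. Run about six repeats, since any flattening may be slight. Slower loss counts in a construct's favor, but unchanged loss does not rule it out. Longer lymph node retention of labeled protein is an optional second clue, provided you follow it for 72 hours or more.

These clues have little validation, so spread your choices across peptide types. Give controls the same leptin without peptide, at equal dose in the same adjuvant. Compare receptor blocking, anti-leptin titers and anti-peptide titers, then look back at whether your screens agreed.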